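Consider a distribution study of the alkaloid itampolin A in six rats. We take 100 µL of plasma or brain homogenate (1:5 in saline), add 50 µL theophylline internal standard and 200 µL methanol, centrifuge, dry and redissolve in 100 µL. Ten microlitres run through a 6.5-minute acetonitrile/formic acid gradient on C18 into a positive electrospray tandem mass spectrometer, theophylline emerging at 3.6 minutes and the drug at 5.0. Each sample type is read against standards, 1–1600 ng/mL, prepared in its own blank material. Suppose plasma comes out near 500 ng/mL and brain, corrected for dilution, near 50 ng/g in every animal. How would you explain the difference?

I'll follow the drug from the animal onward, looking for anything that could make a tenfold gap. Plasma holds both free and protein-bound drug, while brain holds whatever crossed the barrier plus whatever remains in its vessels. Without perfusion, residual plasma at roughly 1–2% of brain volume would contribute about 5–10 ng/g. That is a minority of the 50, and subtracting it would widen the gap.

Homogenizing dilutes the brain to about 10 ng/mL, still ten times the lowest standard. Next, some drug could stay in the protein pellet, stick to the tube or remain in the lipid residue after drying. Brain may well lose more than plasma, but its standards go through the same steps in the same material, so those losses are built into the calibration. Degradation before extraction could escape that correction, but it would have to remove about 90% from brain to explain the gap, and nothing here suggests that.

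At the electrospray source, I wonder about phospholipids eluting with the drug and suppressing its signal. Theophylline emerges 1.4 minutes earlier, so I can't rely on it to track that. However, brain standards suffer essentially the same suppression as brain samples. What remains is the difference between each rat's tissue and the blank material, perhaps tens of percent at worst as a rough estimate. It would not plausibly be tenfold in the same direction in all six animals.

I would therefore read the difference as real: itampolin A has limited distribution into brain, with a total brain-to-plasma ratio near 0.1 at this sampling time, or slightly less after allowing for residual blood. The likeliest explanation is restricted passage across the blood–brain barrier, possibly combined with strong plasma protein binding or efflux. Separating those would take unbound fractions and a time course, but the low brain concentration stands.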